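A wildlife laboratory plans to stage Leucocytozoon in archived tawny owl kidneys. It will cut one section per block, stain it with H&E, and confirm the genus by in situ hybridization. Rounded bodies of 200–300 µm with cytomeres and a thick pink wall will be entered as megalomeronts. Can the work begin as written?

The plan names an object from its border and bulk, without establishing what the border is. In mixed material, unrelated things can share a form, and the named category absorbs them all. Bacterial cultures burst by viruses show this: loose clumps get scored as biofilm even in mutants that cannot build any.

In kidney, the competing object is a blood vessel filled with ordinary meronts. It offers the same size, wall and cytomeres, and binds the same probe. The laboratory risks overcounting megalomeronts and overlooking blocked vessels, although how often is unknown.

The protocol needs a test of the wall before any stage is entered. Cut adjacent 2 µm sections and stain one for alpha-smooth muscle actin, starting with clone 1A4 at 1:500 and adjusting against normal vessels. Because capsules can also express actin, look for a cellular lining, erythrocytes within an unbroken wall, and branches. Report a meront cluster when staining and anatomy agree, a megalomeront when one host cell holds the parasite and a greatly enlarged nucleus, and otherwise an undetermined stage.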